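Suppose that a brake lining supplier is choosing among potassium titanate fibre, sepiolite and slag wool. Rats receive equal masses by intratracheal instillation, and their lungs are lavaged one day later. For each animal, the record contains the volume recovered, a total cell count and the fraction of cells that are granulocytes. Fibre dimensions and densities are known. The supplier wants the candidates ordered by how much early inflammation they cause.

Let N be the number of granulocytes recruited to a lung. Only a fraction a lie free in airspaces, and washing retrieves a fraction r of those. The observed count is therefore C = N × a × r.

Ordering by C is dependable only if a × r is similar across materials. Yet long fibres can cause interstitial thickening and aggregates, which may lower a, and congestion, which may lower r. If the retrieved share falls by a larger factor than recruitment rises, the worse fibre gives the smaller count. Since C cannot distinguish low recruitment from poor retrieval, we need an observation that does not depend on washing. The procedure follows from this.

1. Lavage disturbs cells, and inflammation changes with time. Allocate separate histology rats beforehand, with the same doses and end time, for all candidates and for vehicle, short-fibre and long-fibre controls.
2. Equal masses contain unequal fibre numbers. Match or report dose mass divided by mean fibre mass, taking each fibre as density × π × diameter² × length / 4.
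3. Obtain C as total cells times granulocyte fraction, using three cold saline washes sized for rat lungs and recording recovery.
4. Observe the cells in place by instilling unwashed lungs with 10% formalin, embedding lobes flat and staining 4 μm sections with haematoxylin and eosin. Lesions are focal, so sample every lobe.
5. Score masked slides against a prewritten scale for infiltrates, early granulomas and interstitial thickening, including around airways and vessels.
6. Report the order where score and C concur. A high score with modest C suggests undercounting, so declare that candidate tied or unresolved and show both. Infer weak inflammation only when both are small.

This mechanism is plausible but unproven, and a × r is unknown, so C cannot be corrected. A long-fibre control detected only in tissue warns that the lavage order is unsound. Normal fluid recovery cannot clear it, since volume does not measure a. Long-term safety remains a separate question involving biopersistence and exposure.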